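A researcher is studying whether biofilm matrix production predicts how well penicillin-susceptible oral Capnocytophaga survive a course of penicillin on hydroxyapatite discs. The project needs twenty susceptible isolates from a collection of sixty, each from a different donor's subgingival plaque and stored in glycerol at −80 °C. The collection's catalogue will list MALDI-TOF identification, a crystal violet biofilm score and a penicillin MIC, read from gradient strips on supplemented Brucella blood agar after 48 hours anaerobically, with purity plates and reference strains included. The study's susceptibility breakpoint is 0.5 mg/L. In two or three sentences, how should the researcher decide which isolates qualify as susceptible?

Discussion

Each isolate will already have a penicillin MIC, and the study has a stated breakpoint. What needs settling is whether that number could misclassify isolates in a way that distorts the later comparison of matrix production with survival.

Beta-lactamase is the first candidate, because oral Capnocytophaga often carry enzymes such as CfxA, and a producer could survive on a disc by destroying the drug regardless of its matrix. A resistant isolate wrongly admitted would therefore distort the result, while a susceptible one wrongly rejected would merely shrink the pool. So how far can a susceptible strip reading be trusted? Nothing in the protocol answers that, and reasoning cannot supply it. Experimental evidence, though limited, indicates that gradient strips can miss a substantial share of penicillin resistance in Capnocytophaga, giving lower MICs than agar dilution for reasons that remain unclear. Repeating the strips would repeat any such bias.

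The researcher should treat a susceptible catalogue entry as provisional and confirm every candidate by agar dilution on supplemented Brucella blood agar, with doubling dilutions spanning 0.5 mg/L. Only isolates that are susceptible by that method should count towards the twenty.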